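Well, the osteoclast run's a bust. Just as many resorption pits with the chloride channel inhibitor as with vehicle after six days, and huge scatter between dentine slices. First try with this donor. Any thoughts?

My best bet is that uneven osteoclast formation swamped any effect, so I wouldn't write off the inhibitor on one noisy donor. Keep the slices, and if the cells are still on them, TRAP stain before stripping them. These are the causes I'd consider, in order.

1. The slices may have carried different numbers of osteoclasts. Count TRAP-positive cells with three or more nuclei, and see whether resorption tracks them. Next time, differentiate on plastic with M-CSF and RANKL, lift the cells gently, and seed equal numbers onto dentine. Let them attach, then treat for about 72 hours.
2. Pit counts may be missing the effect. Impaired acidification can leave shallower pits without reducing their number much, and merged pits make counts unreliable. Stain your existing slices with toluidine blue and measure resorbed area blind, plus depth if you have a confocal or profilometer.
3. The drug may have been too weak or too late. Serum binding can lower the free concentration, and some blockers weaken within minutes even in serum-free medium. Use fresh stock at your current dose and threefold either side, adding tenfold and thirtyfold higher if the dose came from recordings in saline. Replace it every two days, and watch for precipitation and cell loss. Pits made before dosing stay there, so collect a few slices at dosing as a baseline.
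4. The dentine itself may vary. Use one batch, soak it in medium overnight, and randomise five or six slices to each condition.

Rescoring is the quickest check and costs you no cells. For the repeat, add about 10 nM bafilomycin A1, which should nearly abolish resorption, and check that the cells survive. If that gives a clear result and your inhibitor doesn't, the assay is working, so look at the compound and dose. Ask someone who records the channel to compare block by drug in fresh saline, after 15 minutes in your medium, and after two days on cells, with drug-free medium as a control. If the scatter persists, find your dose on calcium phosphate coated plates, which are more uniform, before returning to dentine.

I'd believe a negative after three donors with working controls, at a dose that still blocks strongly in incubated medium. Otherwise, call it inconclusive and try ClC-7 knockdown to separate a poor compound from the biology. Use knockdown to confirm any effect that needs high doses too, since those can hit other targets.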